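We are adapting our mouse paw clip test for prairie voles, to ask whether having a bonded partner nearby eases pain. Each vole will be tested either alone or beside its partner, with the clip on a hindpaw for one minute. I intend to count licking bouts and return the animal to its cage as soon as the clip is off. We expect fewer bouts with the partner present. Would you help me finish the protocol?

Make two changes above all: time paw shaking, and leave the camera running after release. In mice, a stronger response can bring more shaking and less licking, so your predicted result could appear even if the partner made things worse.

1. Record a baseline in the assigned social condition, the minute of pinch, and a fixed recovery period. Try five minutes, and lengthen it if pilot controls are still responding.
2. Log when every shaking or licking episode begins and ends, giving durations and bout counts for each period.
3. Name three main outcomes beforehand: shaking time under the clip, licking under the clip, and licking in recovery.
4. Conclude that the partner eases pain only if responding declines, nothing such as shaking or escape replaces it, and the voles move normally. Extra shaking followed by persistent licking points to a heightened response.

The evidence for this tradeoff is thin even in mice, and voles may differ. Graph each pilot animal's shaking against its licking, and see whether shaking fills the gaps in its licking timeline.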